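Tracer injections are meant to sort young mouse cortical neurons by where their axons go. Cells that carry dye back from lower brain regions form one class, and the rest are assigned to the other. But small injections miss the earliest-born neurons, whose misfiling can reverse the apparent birth order.

Similarly, one fluorescent marker is often trusted to identify cultured cells expressing four premixed plasmids. For unknown reasons, many marked cells fail to express the full set, so output per cell is understated. Both methods credit a tool with coverage that nobody has measured.

**Exercise**

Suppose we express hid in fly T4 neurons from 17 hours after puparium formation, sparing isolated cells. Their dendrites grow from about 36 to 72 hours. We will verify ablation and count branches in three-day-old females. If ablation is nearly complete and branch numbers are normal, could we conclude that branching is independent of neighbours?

**Solution**

Completeness during one period is being assumed from another. Anything missed keeps its properties while being counted as dealt with. Lingering neighbours correspond to the untraced neurons, and the adult check to the single marker. The gap here is one of timing, and remaining membrane may still supply contact cues, so a real influence could be dismissed.

Hid can take days to remove pupal neurons: expect about half the signal at 72 hours despite 95% adult loss. Add a driver starting near 0 hours, coexpress membrane GFP, and image at 36, 54 and 72 hours. Divide GFP by neuropil counterstain and compare with stage-matched controls. Choose the driver leaving least material with layers intact, and claim independence only for the hours when neighbours were largely gone.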